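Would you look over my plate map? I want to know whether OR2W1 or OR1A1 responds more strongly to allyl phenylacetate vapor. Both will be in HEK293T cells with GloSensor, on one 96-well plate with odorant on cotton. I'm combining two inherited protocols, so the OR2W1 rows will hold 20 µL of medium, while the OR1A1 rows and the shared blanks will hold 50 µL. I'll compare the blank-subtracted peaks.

Your two receptors will be sitting under different amounts of medium. That alone will cost the OR2W1 rows about two thirds of their peak, because a thinner layer weakens vapor responses in this assay. Two equally responsive receptors would appear to differ roughly threefold in favor of OR1A1, and subtracting blanks would not undo that.

Redraw the map with 50 µL everywhere, and give each receptor its own unstimulated wells. Load with 4% GloSensor reagent in CO2-independent medium for two hours at 37 °C. Fit 7 mm cotton balls above the liquid and wait 20 minutes, then wet the test cotton with 150 µL of 100 µM aqueous odorant. A few spare wells should get forskolin on the cotton, since a response to this nonvolatile compound exposes dripping or wicking.

Collect readings at five-second intervals for an hour, and correct each trace point by point with its own blanks. Then rank the two receptors by the peaks from this uniformly filled plate.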